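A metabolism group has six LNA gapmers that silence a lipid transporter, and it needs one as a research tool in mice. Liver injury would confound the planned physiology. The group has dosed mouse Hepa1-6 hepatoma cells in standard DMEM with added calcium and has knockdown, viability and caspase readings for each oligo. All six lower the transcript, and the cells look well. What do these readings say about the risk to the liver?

Start from how a toxicity signal arises. The oligo must enter the cell, it must do damage, and the cell must fail to compensate. Calcium promotes entry, and knockdown confirms it, but neither addresses compensation.

Gapmer toxicity appears to involve mitochondrial injury. Hepatoma cells given glucose make much of their ATP by glycolysis, so they can survive that injury. A healthy well can therefore mean either a harmless oligo or tolerated damage. To distinguish these, make the cells depend on oxidative phosphorylation by replacing glucose with galactose. Low-glucose DMEM will not do, because it retains about 5.5 mM glucose. The procedure follows from this.

1. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. This gives 10% FBS, 10 mM galactose and 9 mM added calcium.
2. Make a matched glucose medium, so that only the sugar differs.
3. Titrate each gapmer to about 2–3 µM, alongside known hepatotoxic and tolerated oligos.
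4. Measure viability and caspase activity over two to five days, choosing the times that best separate those controls. Cell loss can take three days.
5. Calculate (treated − background)/(oligo-free − background) within the same sugar and calcium, because galactose itself alters growth.
6. Accept the run only if untreated galactose cells stay healthy and the controls separate. Set thresholds from the controls, and flag concentration-dependent death or caspase activation in galactose even if glucose wells look normal.
7. Follow up with propidium iodide for death and JC-1 for depolarization.

The gapmer evidence is narrow, so check that Hepa1-6 cells correctly sort oligos with known mouse outcomes. A clean culture cannot exclude immune-mediated injury, and caspase activation in a dish does not prove apoptosis in the liver.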